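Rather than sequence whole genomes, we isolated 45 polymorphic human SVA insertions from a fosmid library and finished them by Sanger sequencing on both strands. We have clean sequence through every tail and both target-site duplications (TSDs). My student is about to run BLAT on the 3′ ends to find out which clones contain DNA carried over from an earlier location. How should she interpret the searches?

She will undercount if she accepts only single BLAT hits. However good the traces are, a transduction of around 9 bp cannot be placed genome-wide, and a longer one may match its siblings as well as its origin.

Have her first list all extra bases between each SVA and its downstream TSD, omitting poly(A) and lone substitutions but retaining repeats.

For pieces too short to search, she should select possible parents by subfamily and shared variants, then align the complete insertion against them with flanking DNA attached. The evidence she needs is a match beginning with the parent's TSD, right after its tail. That duplication is often the entire transduction. She should repeat the comparison with unrelated SVA flanks, since A-rich pieces match easily and the error rate is unknown. Anything unmatched stays unresolved.

For pieces with several hits, she should open each locus. An adjoining poly(A) tail, or one TSD pair surrounding both the hit and an SVA, marks a probable copy. The origin has neither and usually exists in chimpanzee. List the short calls separately.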